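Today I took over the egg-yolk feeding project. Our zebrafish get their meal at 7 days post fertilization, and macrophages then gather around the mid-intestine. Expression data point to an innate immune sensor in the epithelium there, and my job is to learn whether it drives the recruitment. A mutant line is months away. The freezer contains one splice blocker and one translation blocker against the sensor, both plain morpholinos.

I need the sensor reduced on day seven, when anything I inject into eggs will be mostly spent. My instinct is to buy a cell-penetrating version, on the assumption that plain oligo gets stuck in endosomes. But the specialized enterocytes of this segment are avid pinocytic cells, and enough of what they swallow reaches its target. Simply adding our oligos to the dish should give useful, incomplete knockdown.

First, I will make 2 ml baths at 20 µM, each from 40 µl of 1 mM stock and 1,960 µl of fish water. Siblings will get a matched control oligo.

Second, larvae go in on day six, 24 hours ahead of the yolk. The feeding suspension and every water change must also contain 20 µM, because I cannot count on the effect outlasting a wash. If the sensor is long-lived, I will extend exposure to about 48 hours.

Third, I will map delivery. A fluorescein-tagged oligo should label the region that stains for horseradish peroxidase after a two-hour soak at 10 mg/ml. Flow cytometry should place it in cytokeratin-positive cells, with macrophages and neutrophils negative.

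Fourth, since the method has a short track record, I will measure the loss myself. For splicing, that means quantitative RT-PCR on fluorescein-positive cells sorted from 50–100 guts, against tagged controls. For the translation blocker, it means measuring protein in that segment. Whole fish would dilute either signal.

Fifth, my positive control will be GFP larvae kept for 48 hours in anti-GFP morpholino, untagged so that fluorescein cannot hide the dimming. Corrected fluorescence is integrated density − (area × mean background).

Finally, I will count macrophages beside the uptake segment, look for agreement between both oligos across several doses, and check intake and transit with fluorescent microspheres. If recruitment persists, residual sensor could explain it, and the answer must wait for the mutant.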